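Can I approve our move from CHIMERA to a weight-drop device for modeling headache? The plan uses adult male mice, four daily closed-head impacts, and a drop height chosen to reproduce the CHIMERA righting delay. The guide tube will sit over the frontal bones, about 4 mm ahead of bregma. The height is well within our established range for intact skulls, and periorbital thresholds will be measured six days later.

Skull fracture would be the standard objection, but we're staying inside the range that avoids it.

We are, however, tuning a new apparatus to one response and assuming that another will follow. If the second depends more on where the force lands, the tuning can succeed and conceal its absence.

With CHIMERA, hits over bregma cause facial allodynia, and hits about 5 mm forward leave thresholds near sham despite comparable righting. Our tube is well forward, so I suspect we could miss the phenotype and blame the device. It's only a suspicion, since weight drop moves the head differently and no boundary has been mapped.

Matched righting can't qualify this protocol, so I'll request a pilot first: sham, bregma and the proposed frontal site, with equal weight and height for both impact groups. We'll verify contact by inking the impactor and estimate the day-six threshold difference between sites with a confidence interval. The main study will use a site that demonstrably lowers thresholds.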